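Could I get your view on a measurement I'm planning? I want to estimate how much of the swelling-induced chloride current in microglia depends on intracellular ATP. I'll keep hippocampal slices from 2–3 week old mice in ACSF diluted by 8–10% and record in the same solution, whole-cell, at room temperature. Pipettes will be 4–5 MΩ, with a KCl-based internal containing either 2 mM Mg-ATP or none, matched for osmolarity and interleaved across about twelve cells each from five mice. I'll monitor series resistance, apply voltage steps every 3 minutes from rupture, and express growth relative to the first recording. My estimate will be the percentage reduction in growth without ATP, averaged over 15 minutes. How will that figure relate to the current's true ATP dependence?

Consider what a microglial cell has been through before you reach it. It has sat in mildly dilute ACSF, perhaps for hours, with a full supply of ATP. It will have swollen and probably recovered much of its volume. Any current still active at rupture was switched on with ATP present, and it goes into your baseline in both groups. After rupture, the pipette supplies solute that the cell cannot regulate away, so it swells again if the internal is effectively hypertonic to the bath. Your growth therefore mostly reflects this second swelling.

That swelling begins just as ATP starts to leave. With a series resistance of 10–20 MΩ, I would roughly estimate a washout time constant of one to three minutes for the soma, and longer for the thin processes. This would matter little if the current needed millimolar ATP. But if tens of micromolar suffice, depletion takes four or five time constants, or roughly 5–15 minutes, while glycolysis and mitochondria keep making more. Your ATP-free cell is thus probably still supplied at 3 and 6 minutes, which are two of your five readings after baseline. Even with complete dependence, equal growth in the two groups at those times could pull the average well below 100%, although the larger late currents will soften the bias.

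I expect your figure to understate the true ATP dependence, with the groups rising together at first and separating later as the ATP-free current stalls or runs down. To get closer, keep the slices in normal ACSF, dialyse for about ten minutes with an internal that causes no swelling, and then apply the hypotonic solution. Compare the added current in pA/pF, and include a group with 2-deoxyglucose and oligomycin to test for residual ATP production. If you keep the present design, report the time course and treat the average as a likely lower bound.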